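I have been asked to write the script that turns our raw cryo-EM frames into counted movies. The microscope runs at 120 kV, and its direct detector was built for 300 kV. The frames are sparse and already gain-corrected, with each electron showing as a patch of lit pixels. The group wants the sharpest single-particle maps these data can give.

My instinct is to centroid everything, but in big patches a faint tail, probably backscatter, drags the centroid off the entry point. Even the brightest pixel would do better. Better again is to give each of a big patch's N pixels 1/N of a count, which damps the fine-scale noise from badly located electrons. I'll do that from five pixels upward and keep sub-pixel centroids below. Support comes from just one detector model, so I'll check the cutoff and ranking by half-map correlation, holding particles and alignments fixed.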